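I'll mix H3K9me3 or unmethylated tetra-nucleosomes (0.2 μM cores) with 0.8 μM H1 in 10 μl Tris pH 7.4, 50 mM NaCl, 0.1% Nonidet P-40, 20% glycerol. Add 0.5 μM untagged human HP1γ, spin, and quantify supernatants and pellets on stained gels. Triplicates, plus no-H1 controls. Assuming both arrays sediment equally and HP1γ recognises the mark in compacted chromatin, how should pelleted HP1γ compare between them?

Co-sedimentation works because H1 compacts nucleosome arrays and promotes their association into particles large enough to pellet. Free HP1γ, a dimer of roughly 42 kDa, stays in the supernatant unless something carries it down. Its chromodomain binds H3K9me3 with roughly micromolar affinity and the unmethylated tail far more weakly. Closely packed nucleosomes can strengthen binding by letting both chromodomains of a dimer engage.

Could HP1γ pellet by becoming insoluble, alone or with H1? It is a highly soluble protein, and 0.5 μM at pH 7.4 with detergent and 20% glycerol gives it little reason to precipitate. H1 is also dilute and binds chromatin strongly. More decisively, both reactions contain the same HP1γ, H1 and buffer, so any nucleosome-independent precipitation would add a similar background to both pellets. It could not create a preference for the mark, and would have to remove much of the HP1γ to hide one, which is implausible under these conditions.

More HP1γ should therefore pellet with the H3K9me3 arrays, with a matching loss from the supernatant. With unmethylated arrays, most should remain soluble, leaving a faint pellet band from weak nonspecific binding and trapped liquid.

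Expect partial depletion even with the mark. Each tube contains 5 pmol of HP1γ, roughly 100 ng, and 2 pmol of cores carrying at most 4 pmol of methylated tails, at concentrations unlikely to saturate binding. Use a sensitive, linear stain, express HP1γ as pellet divided by pellet plus supernatant, and compare the triplicates, with the core histone bands confirming equal recovery. Without H1, these short arrays should remain largely soluble at 50 mM NaCl, so little HP1γ should pellet with either. The extra HP1γ in the methylated, H1-containing pellet measures its H3K9me3-dependent binding to compacted chromatin.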